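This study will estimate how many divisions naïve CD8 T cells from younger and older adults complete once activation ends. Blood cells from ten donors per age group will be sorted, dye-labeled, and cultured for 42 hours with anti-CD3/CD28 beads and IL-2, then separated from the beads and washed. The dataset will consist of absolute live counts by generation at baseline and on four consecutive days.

The primary analysis will use cultures replated with 31.6 U/mL IL-2 plus anti-IL-2 (MQ1-17H12, 5 µg/mL) and basiliximab (1 µg/mL). Antibodies alone would control endogenous IL-2 but leave too few cells for late estimates. The supplement, though above neutralizing capacity, maintains viability without adding divisions.

Each donor's endpoint will be the maximum of Σ(i × C_i)/ΣC_i, where C_i is generation i's count divided by 2^i. Because these concentrations originate from a single laboratory, a pilot must first confirm improved survival and unchanged division against antibodies-only controls in both age groups.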